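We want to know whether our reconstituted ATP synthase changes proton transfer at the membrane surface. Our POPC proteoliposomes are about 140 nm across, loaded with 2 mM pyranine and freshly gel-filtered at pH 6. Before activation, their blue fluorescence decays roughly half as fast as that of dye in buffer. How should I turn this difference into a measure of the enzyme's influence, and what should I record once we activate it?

Most people would divide by the free-dye rate and credit the difference to the enzyme. However, encapsulation alone can lower pyranine's rate from about 9 to about 5 ns⁻¹, which could explain your whole effect.

Make protein-free vesicles with matching lipid, size, loading, buffer and pH, and use them as your baseline. Filter both preparations just before measuring, because outside dye pulls the result toward the bulk rate. Excite near 400 nm, collect at 440–470 nm, and fit the initial decays with the instrument response included. Start at 5 ns⁻¹ and allow 2–12 ns⁻¹. That starting value has limited support, so rely on your own baseline.

For the surface question, switch to a lipid-tethered pyranine derivative. Compare resting and activated enzyme, and give protein-free vesicles carrying that probe the same additions. Soluble trapped dye can remain unchanged while interfacial transfer changes severalfold. Its slowdown probably reflects membrane interaction, which you can test by anisotropy, but that does not make it a reliable surface reporter.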